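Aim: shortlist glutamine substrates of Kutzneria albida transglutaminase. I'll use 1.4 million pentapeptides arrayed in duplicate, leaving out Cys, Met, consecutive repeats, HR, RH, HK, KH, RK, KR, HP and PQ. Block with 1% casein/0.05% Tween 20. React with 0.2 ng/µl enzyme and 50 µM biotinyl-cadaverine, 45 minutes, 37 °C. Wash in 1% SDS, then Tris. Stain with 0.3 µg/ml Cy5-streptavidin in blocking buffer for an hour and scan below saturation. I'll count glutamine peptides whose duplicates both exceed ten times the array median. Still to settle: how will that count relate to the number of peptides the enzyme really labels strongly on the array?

Let's start with what makes a spot bright. We want covalently attached biotin, but streptavidin can also bind peptides directly. Its best-known short motif is HPQ, which would be especially troublesome because it contains glutamine. Excluding HP and PQ removes that motif and close relatives, and excluding the listed basic pairs reduces other sticky sequences. We are also staining with only about 5 nM streptavidin in blocker. A remaining pentapeptide binding at roughly 100 µM or weaker would have negligible monovalent occupancy and should wash off readily. Surface avidity could rescue a few, but they would have to rival the real hits in number to distort the count. Bright glutamine-free spots will give us a built-in estimate of that background.

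Next we should consider casein, which is a substrate for many transglutaminases and could pick up biotin. That would mainly give a diffuse signal, and the 1% SDS wash should strip adsorbed casein, enzyme and free biotinyl-cadaverine before staining. There is little reason for the residue to produce tenfold signals at the same sequence in both duplicates.

Finally, could real labelling raise the median and hide hits? With 18 amino acids and five positions, only about a quarter of the peptides contain glutamine. Even if all of them reacted, the median would still fall among the unlabelled spots. It is therefore a sound background reference, and scanning below saturation preserves the contrast.

We should expect the count to be a good approximation of the number of peptides strongly labelled on this array, without substantial inflation or suppression. A few direct binders may get in, and a few borderline substrates will drop out because one duplicate misses the cutoff. We can use the resulting list as the shortlist as planned.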